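A yeast biologist would naturally assume that if standard granule markers reach the bottom of a centrifuge tube, the other granule proteins do too. But after mild heat, a visibly clustered protein can be missing, probably because its attachment fails during extraction.

Ribosome researchers face something similar. They remove magnesium to separate the particle's two subunits, and thereby also dislodge certain proteins, which then appear not to belong. Both preparations can lose their least secure passengers.

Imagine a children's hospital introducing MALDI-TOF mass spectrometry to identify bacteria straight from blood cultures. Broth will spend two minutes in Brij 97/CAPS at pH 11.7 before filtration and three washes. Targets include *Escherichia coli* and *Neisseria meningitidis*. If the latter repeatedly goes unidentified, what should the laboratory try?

A step designed to dismantle one thing may dismantle its neighbours. The alkaline detergent, aimed at blood cells, is the counterpart of magnesium removal, and *E. coli* is the reassuring marker. Meningococcal cases could be undercounted while overall performance looks good.

This preparation often prevents meningococcal identification, and can defeat even thick-walled *Cutibacterium acnes*, reportedly because both burst and are lost during filtering. Not every laboratory sees this, so each target species needs checking, regardless of its wall. Identify subcultured colonies to exclude a database problem. Then, under appropriate containment, compare filtered portions of a blood-free suspension given buffer or saline. If only the buffer portion fails, change the chemistry rather than lengthening exposure.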